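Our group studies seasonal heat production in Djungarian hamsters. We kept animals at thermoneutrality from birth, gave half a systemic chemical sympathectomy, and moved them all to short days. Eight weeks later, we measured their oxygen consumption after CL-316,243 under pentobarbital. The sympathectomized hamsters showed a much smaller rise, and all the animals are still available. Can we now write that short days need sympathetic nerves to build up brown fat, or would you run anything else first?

Traces like yours arise from two linked processes: stimulated fat demands oxygen, and the heart and lungs deliver it. Pentobarbital hampers delivery, and animals lacking sympathetic support probably cannot make up the difference. Your gap could therefore reflect seasonal recruitment, anesthesia, or both. This possibility comes from limited mouse evidence, so test it in your hamsters.

Measure them again while awake, piloting the mouse conditions first. Those call for about 90 minutes alone at 33 °C, a saline injection to capture handling effects, and a common settling period before 1 mg/kg subcutaneous CL. Lower the temperature if the hamsters show heat stress. Take mean expenditure over roughly 40–180 minutes, avoiding injection spikes, and subtract the settled baseline. Compare treatments within sex, adjusting for mass and checking activity.

Then measure basal and CL-driven respiration in fresh, collagenase-digested brown fat, where circulation cannot limit it. Add depot weight, UCP1, and respiratory chain proteins. Normal tissue would point to another cause. Deficient tissue would support your idea, though attributing it to day length also requires long-day controls.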